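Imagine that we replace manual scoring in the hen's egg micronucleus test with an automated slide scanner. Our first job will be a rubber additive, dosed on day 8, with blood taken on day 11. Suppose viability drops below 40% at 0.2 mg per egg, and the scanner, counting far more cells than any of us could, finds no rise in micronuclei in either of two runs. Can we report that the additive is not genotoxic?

Such counts come from whatever doses the embryos survive, and a scanner cannot change that. Toxicity proves exposure, but benzo[a]pyrene, a known genotoxin, is strongly toxic at about 0.03 mg per egg on day 8 and still tests negative.

So when a negative is capped below roughly 1 mg per egg, find the range again on day 9. Step up from the day-8 limit to the highest dose leaving at least 40% of eggs viable. Dose once, sample on day 11, and scan coded slides alongside solvent controls. This schedule reveals benzo[a]pyrene and also potassium dichromate, though the evidence is slim and stops at those two genotoxins in White Leghorn eggs.

Why should one day matter? Probably because early toxicity holds the dose too low. Day-9 eggs tolerate around ten times as much benzo[a]pyrene and twice as much dichromate. The embryo's age or the shorter wait before sampling could also be responsible. Whichever it is, we withhold the negative call on our additive and run the day-9 retest.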